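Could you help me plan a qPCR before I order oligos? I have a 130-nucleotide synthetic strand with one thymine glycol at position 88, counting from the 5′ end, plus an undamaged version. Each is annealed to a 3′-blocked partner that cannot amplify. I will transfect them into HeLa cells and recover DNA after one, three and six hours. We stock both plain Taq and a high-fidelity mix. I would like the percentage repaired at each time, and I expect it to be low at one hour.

Order a test primer whose 3′ base pairs with position 87, with its penultimate base an A opposite 88, and use the plain Taq. Covering the lesion this way does not bridge it. Expect damaged DNA to lag by roughly five to six cycles. A primer that stops well short allows enough read-through to obscure your one-hour signal, and a proofreading mix would shrink the lag to about one cycle.

1. Order primers ending opposite 89, 88 and 86 too, since the preferred placement rests on one sequence context. Screen all four on pure damaged and undamaged templates, keeping the widest gap with efficient control amplification.
2. Titrate the template between 1 attomole and 1 femtomole. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C.
3. Amplify a lesion-free reference on the same strand. Calculate ΔCt = Ct(test) − Ct(reference), and subtract the undamaged control's ΔCt to obtain ΔΔCt.
4. Calculate f = 2^(−ΔΔCt). Report 100 × (f − b)/(1 − b), where b is f for untreated damaged substrate.

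Check known mixtures first, and keep each time course within one cell passage.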